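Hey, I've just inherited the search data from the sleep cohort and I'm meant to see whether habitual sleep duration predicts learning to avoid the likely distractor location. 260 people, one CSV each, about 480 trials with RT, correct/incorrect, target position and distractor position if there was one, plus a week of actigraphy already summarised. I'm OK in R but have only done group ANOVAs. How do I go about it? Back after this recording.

I'd fit one mixed model to the trial-level data, testing whether sleep duration changes the RT advantage when the distractor is at its likely location. First, though, check that this advantage is measured reliably, since it can be strong in a group and noisy in individuals.

Stack the files with readr::read_csv(files, id = "file"), extract participant IDs, number the trials and join the actigraphy. Find each person's likely location by tabulating distractor positions, then label trials likely, unlikely or absent. Flag distractor-location repeats before removing anything. Drop errors, RTs under 200 ms or over 2.5 SD above each person's condition mean, and trials with the target at the likely location, which slow responses and inflate the score. Reasonable participant minimums are 75% accuracy and five valid nights. Fix these rules before looking at sleep.

Next, compute each person's unlikely minus likely mean RT and confirm the group benefit, typically tens of milliseconds. Estimate reliability with the splithalf package, using 5,000 random splits and the Spearman-Brown correction. A few extreme people can inflate it, so also report it without bivariate outliers (Routliers::outliers_mcd on odd and even trial scores). Your 260 people give 80% power for an observed correlation of about .17, but with reliability of .4, that requires a true correlation of at least .27.

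On distractor-present trials, code location as -0.5 for likely and 0.5 for unlikely, standardise sleep, age and trial number, and run this with lmerTest:

lmer(log(rt) ~ location * (sleep_z + age_z + trial_z) + (1 + location + trial_z | id), data = d)

A positive location:sleep_z coefficient means longer sleepers show a bigger benefit. Keep the random location slope, because omitting it inflates false positives. If the fit fails, try the bobyqa optimiser, then remove the random correlations using ||.

More distractible people have more to suppress, so also calculate capture (unlikely minus absent RT), using half the unlikely trials to avoid shared noise. Refit without that half, before and after adding capture_z beside sleep_z. If adjustment removes the sleep effect, you can't separate learning from distractibility. If it survives, noisy capture scores may still leave some confounding.

Finally, rerun without the outliers, then without location repeats to check for priming, and check errors for a speed-accuracy trade-off. Plot individual benefits against sleep, looking for curvature. Regressing those scores on sleep and age with lm(), with the same capture check, should give a similar answer and is a respectable fallback.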